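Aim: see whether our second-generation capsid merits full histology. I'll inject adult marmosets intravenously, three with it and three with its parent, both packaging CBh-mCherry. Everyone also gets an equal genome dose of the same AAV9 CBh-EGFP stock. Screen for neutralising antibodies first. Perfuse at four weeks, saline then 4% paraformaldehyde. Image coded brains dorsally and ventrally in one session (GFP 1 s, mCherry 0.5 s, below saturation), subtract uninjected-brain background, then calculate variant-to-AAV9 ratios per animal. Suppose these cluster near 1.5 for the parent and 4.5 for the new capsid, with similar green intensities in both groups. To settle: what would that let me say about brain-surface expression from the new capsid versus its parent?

mCherry and EGFP differ in brightness, tissue penetration and exposure here, so a ratio of 1.5 does not mean that the parent beats AAV9 by 50%. Could that imbalance also distort the comparison with the new capsid? It would have to differ between groups, but both use the same red reporter, green reference and settings, so the factor cancels when I divide 4.5 by 1.5. Similar green intensities also argue against a shrinking denominator. I could therefore say that the new capsid gives about threefold higher brain-surface reporter expression than its parent at four weeks, with three animals per group. That merits full histology to establish depth and cell types.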